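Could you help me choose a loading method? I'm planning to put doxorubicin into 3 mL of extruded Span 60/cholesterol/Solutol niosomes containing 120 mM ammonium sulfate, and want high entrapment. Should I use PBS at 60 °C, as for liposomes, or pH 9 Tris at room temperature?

Your first option counts on harder driving to give more product, but a competing process can gain even faster. Polymer chemists see this with the crosslinker 1,3-diaminopropane. A surplus lowers some networks' softening temperature, probably because it forms rings instead of bridges.

In your tubes, the extra drive is heat, and the competitor appears to be decay of the gradient. These membranes already admit doxorubicin at room temperature, and at 60 °C you would trap less.

Take the second option. Tris at pH 9 also gives about twice the measured entrapment of PBS. Exchange into 0.1 M Tris just beforehand, mix nine volumes with one of 1 mg/mL drug, and leave in darkness for about an hour. Include vesicles with Tris inside too, as some uptake is independent of the gradient.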